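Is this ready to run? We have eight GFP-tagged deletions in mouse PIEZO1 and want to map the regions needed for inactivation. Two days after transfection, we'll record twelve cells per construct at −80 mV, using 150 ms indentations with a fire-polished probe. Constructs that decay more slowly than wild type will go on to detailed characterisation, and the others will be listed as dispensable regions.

Not quite. Your first round permanently discards its negatives, and it judges them by a decline measured while something soft is held deformed. Under those conditions the load drains away, giving the signal a second reason to fall. Removing the first reason may then make little visible difference.

In your cells, inactivation is the first reason, and the second is probably deactivation as the cell relaxes beneath the probe. A PIEZO1 deletion with badly impaired inactivation can therefore show a wild-type time constant and land on your dispensable list. Not every laboratory sees this, so check it with your own constructs.

Make cell-attached pressure clamp the primary assay for all eight, including any that look normal when poked. Use a high-potassium bath and hold at −60 mV. Give 500 ms suction steps in 5 mmHg increments to about −80 mmHg, each preceded by one second at +5 mmHg. Average peak divided by end-of-step current over three near-saturating pressures. Expect roughly 5 for wild type and 2 for an impaired mutant, but test against matched controls.

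Patches adapt too, so also compare a −60 mmHg pulse from rest with one immediately after 500 ms at −20 mmHg. List a region as dispensable under stretch only when both decay and this availability ratio match wild type.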